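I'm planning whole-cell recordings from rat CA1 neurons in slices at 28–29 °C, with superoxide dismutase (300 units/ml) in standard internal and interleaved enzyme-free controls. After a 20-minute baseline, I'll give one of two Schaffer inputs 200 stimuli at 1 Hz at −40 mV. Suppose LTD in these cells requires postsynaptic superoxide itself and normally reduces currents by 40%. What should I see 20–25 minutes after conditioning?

You should see LTD blocked or strongly reduced in the cells filled with superoxide dismutase. At 20–25 minutes, the conditioned input should remain near its baseline amplitude, while in the interleaved enzyme-free cells it should fall to about 60%. The unconditioned input should stay near 100% in both groups. Your 20-minute baseline gives the enzyme reasonable time to reach the proximal dendrites, although poor access or distant synapses could leave some residual depression.

The enzyme does make hydrogen peroxide, so one might wonder whether that product could be responsible for the block. For this to matter, adding the enzyme would have to raise peroxide enough to interfere with plasticity. However, peroxide production is limited by the supply of superoxide, at one molecule for every two consumed, and much of that superoxide would become peroxide anyway through spontaneous dismutation and the cell's own enzymes. Extra dismutase mainly shortens the lifetime of superoxide and lowers its concentration, with a comparatively small effect on peroxide output. Cellular peroxidases and exchange with the pipette also limit accumulation.

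More decisively, you have supposed that LTD needs superoxide itself. Peroxide cannot then substitute for the missing signal, and any inhibitory effect it had would push in the same direction as superoxide removal. It offers no route by which the normal 40% depression would return.

The straightforward prediction therefore holds. Expect conditioned currents of roughly 90–100% of baseline with the enzyme, against about 60% without it, and a stable second pathway showing that the depression in controls is input-specific.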